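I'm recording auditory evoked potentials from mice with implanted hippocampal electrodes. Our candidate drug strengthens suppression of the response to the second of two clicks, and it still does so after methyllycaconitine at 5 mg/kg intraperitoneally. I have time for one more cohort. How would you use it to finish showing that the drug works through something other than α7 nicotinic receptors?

Spend it on a blocker with verified brain coverage. Even twice your methyllycaconitine dose may leave roughly five sixths of central α7 receptors available, so your recordings cannot yet exclude them. Try subcutaneous NS-6740 at 10 mg/kg, which should occupy nearly all of them. Because results differ between laboratories, first compare specific α7 radioligand binding in treated and vehicle forebrains at your recording time. Then challenge a low effective drug dose, including blocker-only and known-agonist controls. Persistent gating improvement counts against α7 only once that blockade is confirmed.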